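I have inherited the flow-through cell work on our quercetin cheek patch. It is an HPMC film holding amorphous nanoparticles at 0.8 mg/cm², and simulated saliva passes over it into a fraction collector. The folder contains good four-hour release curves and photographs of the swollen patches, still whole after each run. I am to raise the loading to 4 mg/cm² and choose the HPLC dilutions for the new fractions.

The patches are still whole at four hours, so drug has to leave through a gel. With five times as many amorphous particles, it could dissolve faster than it escapes and precipitate inside. Fresh medium flowing outside does not rule that out. I could collect fewer micrograms than before, so the old peak areas are no minimum.

I will run both loadings together, inject early fractions with minimal dilution, and add standards low enough for a few percent release. Cumulative mass per area is the sum of concentration × volume over all fractions, divided by patch area. I will plot that beside percentage released and time complete disintegration separately.

If the mass falls, I will recast in a matrix that disintegrates sooner, starting with hydroxypropyl starch. Another plasticizer, or an additive that helped the light patch, is unlikely to rescue it.

The evidence for this mechanism is narrow and indirect, so I will assay the spent patches, examine them by X-ray diffraction, and confirm that the effluent stays well below quercetin's measured solubility.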